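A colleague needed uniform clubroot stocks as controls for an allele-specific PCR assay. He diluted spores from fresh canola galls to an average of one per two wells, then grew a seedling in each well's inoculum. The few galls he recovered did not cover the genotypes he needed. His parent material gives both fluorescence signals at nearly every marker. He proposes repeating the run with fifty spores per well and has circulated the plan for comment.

Fifty spores from a slurry come from many different root cells, so raising the dose risks restoring the mixture. Staying at one spore leaves infection rare. He can have both a large dose and near uniformity by taking thousands of spores from the same host cell, where one genotype apparently predominates.

We recommend digesting chopped, five-week galls for 90 minutes in protoplast buffer plus 1% cellulase and 0.5% pectolyase, gently agitated in room-temperature darkness. Under an inverted microscope, he should select intact cells lacking internal partitions and rinse away every visible loose spore. About 12 minutes of gentle bead vortexing in 100 µL of water turns each cell into inoculum for a pot of three six-day-old susceptible seedlings. Most pots should bear galls five weeks later.

His PCR provides a first screen, but controls need independent confirmation. He should sequence stocks and parent to 40×, using a minimum depth of 10 and a 5% minor-allele threshold, and keep stocks with roughly 1% or fewer mixed SNPs. Trace genotypes may still be present.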